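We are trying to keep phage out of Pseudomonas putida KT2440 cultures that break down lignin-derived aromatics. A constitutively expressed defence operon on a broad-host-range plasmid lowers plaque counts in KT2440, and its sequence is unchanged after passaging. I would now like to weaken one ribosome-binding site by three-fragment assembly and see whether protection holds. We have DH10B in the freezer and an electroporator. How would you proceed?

Leave the DH10B in the freezer and prepare electrocompetent KT2440. Your passaging shows that it carries the functioning operon safely, which is worth more than high efficiency. A cloning strain that suffers from the system can favour inactive copies, and transferring those later would make your weaker binding site look like the cause of failure.

Clean up the assembly and deliver it straight into KT2440, doing the same with an unedited assembly. Have several plasmids from each sequenced end to end, and freeze correct clones in that background. If both builds give a variety of disruptive mutations, revisit the host early. One identical error suggests a template or primer fault instead.

Then titre your phage on the edited strain, the original, a vector-only control and a deletion of the affected gene, using three or more independent cultures. Report the vector-only titre divided by each strain's titre.

I am extrapolating from limited experience with BREX, so DH10B might tolerate your operon. You can find out by sending the unedited assembly into both strains and comparing intact, protective clones.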